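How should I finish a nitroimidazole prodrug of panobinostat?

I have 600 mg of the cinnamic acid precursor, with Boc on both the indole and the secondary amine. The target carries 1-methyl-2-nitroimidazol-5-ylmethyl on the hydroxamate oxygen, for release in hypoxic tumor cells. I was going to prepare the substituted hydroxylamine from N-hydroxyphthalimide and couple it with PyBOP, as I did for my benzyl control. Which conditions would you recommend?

Turn your Boc-protected acid into the hydroxamic acid first, using carbonyldiimidazole and then hydroxylamine hydrochloride, and alkylate that. Unlike your benzyl reagent, the nitroimidazolylmethyl hydroxylamine is unstable, and you cannot count on chilling to save it.

Treat the hydroxamic acid with NaH (1.0–1.1 equivalents) in dry DMF for 20 minutes at −5 °C. Add an equimolar amount of the chloromethyl nitroimidazole, handling it as a potent alkylator, and allow 18 hours at room temperature. Expect about 70–85% of the O-alkyl product before Boc removal. Keep batches small and unheated, because NaH/DMF can run away.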